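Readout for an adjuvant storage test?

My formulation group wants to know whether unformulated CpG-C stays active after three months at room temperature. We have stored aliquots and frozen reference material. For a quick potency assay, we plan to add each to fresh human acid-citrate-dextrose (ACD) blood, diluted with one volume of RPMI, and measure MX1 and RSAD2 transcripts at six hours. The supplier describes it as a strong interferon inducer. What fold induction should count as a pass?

Hold off on a threshold, because even intact CpG-C may fail that test. In six-hour ACD blood, this oligonucleotide, like ORN-8L, tends to switch on IL-1/NF-κB genes and leave interferon genes near baseline. The small molecules R837 and R848 do induce interferon there, so knowing the receptor is not enough to predict the response.

To measure interferon potency, compare dilution series of stored and frozen material in isolated mononuclear cells (PBMCs).

If you would prefer blood, test it first, since the evidence is thin and experience differs between labs. Titrate the frozen reference in blood and PBMCs from the same donors, with R848 to confirm interferon production and IFN-α to confirm responsiveness. Measure your two genes plus IL1B, IL6, and TNF, and calculate separately the percentage of each set rising at least twofold over unstimulated wells.

If the blood controls work but CpG-C induces interferon only in PBMCs, suspect the matrix and stay with PBMCs. Do not simply substitute IL1B as your potency marker. Endotoxin also raises it, and its dependence on TLR9 here is unproven.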